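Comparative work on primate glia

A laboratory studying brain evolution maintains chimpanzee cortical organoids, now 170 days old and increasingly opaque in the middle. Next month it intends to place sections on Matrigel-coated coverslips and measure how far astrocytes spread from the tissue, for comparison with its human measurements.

Ageing organoids are commonly sliced early and kept floating to curb necrosis, but days in suspension can stop slices adhering to glass. Leave them intact instead. On plating day, cut 200–250 µm sections, incubate them for only 1–3 hours, and set them on the coated coverslips. Tolerate some central death, because that tissue usually drops away, leaving a viable ring that settles and produces outgrowth. The evidence is limited and may not carry across species, so check by plating fresh and stored sections from a single batch.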